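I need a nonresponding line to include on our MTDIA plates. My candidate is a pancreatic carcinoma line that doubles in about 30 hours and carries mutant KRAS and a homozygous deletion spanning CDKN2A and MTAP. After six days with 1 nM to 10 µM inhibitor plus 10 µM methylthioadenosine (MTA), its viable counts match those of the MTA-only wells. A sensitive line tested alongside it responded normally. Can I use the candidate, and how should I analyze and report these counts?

Growth curves under MTAP inhibition reflect how long cells can cope with a blocked enzyme, as well as how much drug they receive. Cells that express MTAP can look untouched for six days, possibly because they make more of it, and then respond to nanomolar doses. Such cells need about 12 days with added MTA before anyone calls them nonresponsive.

Your line has lost both copies of MTAP. It has no enzyme to inhibit and none to increase, so there is no delayed on-target response to wait for. You can use it, and the ordinary analysis applies.

1. Check your records to confirm that the tested stock is the authenticated line carrying the deletion.
2. Confirm that its MTA-only wells grew and were still below confluence when counted, as you would for any growth assay.
3. Divide each treated count by the mean count of the same line in 10 µM MTA without inhibitor. This keeps any effect of MTA itself from being credited to the drug.
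4. Plot those ratios against the logarithm of dose, showing the individual replicates.
5. Process the sensitive line in the same way, and read its absolute IC50 where the ratio crosses 0.5. Check that the value lies within your usual range.
6. Do not force a sigmoid through the pancreatic data. Report that 50% inhibition was not reached at up to 10 µM MTDIA after six days with 10 µM MTA.
7. Complete your normal independent repeats, and then include the line on future plates.

Label it as an MTAP-deleted control in your figures. It shows what the compound does when its target is missing, so any reproducible inhibition in this line would point to an off-target effect. It does not tell you how cells that retain MTAP might resist treatment.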